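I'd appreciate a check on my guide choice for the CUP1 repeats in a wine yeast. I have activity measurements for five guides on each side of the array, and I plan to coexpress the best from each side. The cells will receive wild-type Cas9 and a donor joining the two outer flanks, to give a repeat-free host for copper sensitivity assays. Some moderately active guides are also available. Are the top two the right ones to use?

The telling detail is your donor, which joins the outer flanks after wild-type Cas9 cuts. You are deleting the array, and your two best guides are the right choice.

Unequal guides matter when a nickase is used on both flanks to grow an array. That process depends on broken replication forks restarting out of register, and two strong nicks can then perform worse than a strong nick with a moderate one. Your edit needs no added repeats. Efficient cutting at both ends releases the array and favors repair from the donor, whereas a weaker guide would tend to leave more loci incompletely edited.

Check that both targets are unique, match your wine strain's sequence, and will be absent from the repaired locus. Transform the guides and donor together, with a no-donor control. Screen colonies by PCR across the new junction and sequence the product. Because wine yeasts are usually diploid or higher in ploidy, also confirm with an internal CUP1 assay that no copy remains. Then cure the Cas9 plasmid and test copper sensitivity in several independent clones.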